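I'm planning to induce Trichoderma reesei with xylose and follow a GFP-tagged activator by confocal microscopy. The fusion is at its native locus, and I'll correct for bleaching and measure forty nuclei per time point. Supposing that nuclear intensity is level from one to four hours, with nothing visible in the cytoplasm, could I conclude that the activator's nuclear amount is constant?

Best answer: You would be measuring one end of a molecule and drawing conclusions about the other, hours into its life. Whenever a reporter can exist apart from the thing it reports, it tends to overstate that thing's reach or duration. Root biologists see this when some mCherry, intended for an internal compartment, stays free and spreads next door, lighting up cells that never made it.

Your reporter can break free through proteolysis, which GFP survives. You might expect the remnant to leak out and reveal itself, but in this fungus it appears to cross nuclear pores poorly. Your level trace could thus conceal a shrinking pool of activator, by an unknown margin.

From images alone, say that nuclear GFP fluorescence persisted and that intact factor could have fallen. To say more, freeze biomass at each imaging time, extract cold with protease inhibitors, and run an equally loaded anti-GFP Western blot that includes free GFP, around 27 kDa. Track the full-length band and its share of all GFP-specific signal. If that share drops, take abundance from the band, and blot nuclear fractions for your specifically nuclear claim.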